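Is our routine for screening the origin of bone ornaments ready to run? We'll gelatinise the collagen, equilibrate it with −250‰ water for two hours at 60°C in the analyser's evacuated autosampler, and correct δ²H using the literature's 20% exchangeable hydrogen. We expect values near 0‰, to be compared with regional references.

One constant in your correction was established by a different technique, and imported constants make new cases resemble the old. Similarly, an inhibitor dose that stops respiration in human cancer cells can leave mouse melanoma cells respiring.

Your 20% derives mostly from offline work, possibly inflated by re-adsorbed water. If only 6% exchanges, you will overcorrect, report values about 44‰ too high, and perhaps assign the wrong region.

Your online conditions can indeed give about 6%, roughly 5–10%, although laboratories' findings are mixed. Check it for each ornament by adding a second aliquot with +800‰ water, expecting a separation near 60–65‰. Divide the separation by 1050α, where α is your stated fractionation factor, and use that fraction in place of 20%.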